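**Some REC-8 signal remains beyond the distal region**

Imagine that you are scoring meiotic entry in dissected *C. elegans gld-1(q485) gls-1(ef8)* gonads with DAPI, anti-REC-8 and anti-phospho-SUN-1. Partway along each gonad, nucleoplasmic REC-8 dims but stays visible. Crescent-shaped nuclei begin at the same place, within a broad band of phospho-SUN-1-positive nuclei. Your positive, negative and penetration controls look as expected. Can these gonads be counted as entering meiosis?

**Assessment:** Yes. Nucleoplasmic REC-8 needs to decrease at entry, but it need not vanish. A decrease that coincides with crescents and a phospho-SUN-1 zone meets the criteria.

This genotype is miscalled when scoring depends on HIM-3, because its germ cells enter meiosis without detectable staining for that protein. HIM-3 has no part in your call. The three readouts you are using are the appropriate ones for the strain, so no additional stain or control is needed.

**Action:** Continue scoring in the normal way.

1. Trace each gonad from the distal tip to the point where nucleoplasmic REC-8 dims and crescents begin.
2. Count it as entering when a zone of phospho-SUN-1-positive nuclei accompanies that change. Pass over any solitary positive nuclei.
3. Reserve a call of blocked for gonads with undiminished nucleoplasmic REC-8 throughout and no meiotic morphology or marker staining.

Record the gonads you describe as having entered meiosis, and report their number out of the total scored.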